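Preparations continue to change after the last pipetting step. Particles made from a membrane-active peptide and messenger RNA appear less damaging to cells after weeks in the refrigerator, perhaps because free peptide is gradually taken out of solution. The recipe is identical, so the way to isolate such an effect is to compare fresh material with old.

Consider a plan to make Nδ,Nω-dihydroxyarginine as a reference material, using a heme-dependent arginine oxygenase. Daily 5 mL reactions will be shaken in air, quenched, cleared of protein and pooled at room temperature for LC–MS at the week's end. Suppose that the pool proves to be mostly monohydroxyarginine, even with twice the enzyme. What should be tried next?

Like the particles, the pool has an age as well as a recipe, and its original contents may have been replaced. Here, though, the chemistry differs and waiting removes the component we want. Its yield reads low, the enzyme seems to stop halfway, and more catalyst is spent for nothing.

Dihydroxyarginine is lost even from enzyme-free solution, probably by reversion to monohydroxyarginine, so apparent intermediate may be spoiled product. Analyse one batch straight after protein removal, resolving the isomers by MS/MS. Reanalyse it with an internal standard after hours, a day and a week on the bench. Reversion should show as monohydroxy signal rising while the dihydroxy signal falls. If it does, abandon pooling and prepare the reference just before use.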